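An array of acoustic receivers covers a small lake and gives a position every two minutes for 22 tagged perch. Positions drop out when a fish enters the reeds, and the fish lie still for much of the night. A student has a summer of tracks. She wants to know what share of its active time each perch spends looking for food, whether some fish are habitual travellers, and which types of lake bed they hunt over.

**1. Why is it risky to fit one hidden Markov model to all the fish, with states for search and transit, and compare their budgets?**

A perch may search tightly within a patch and loosely around it. With only one search state, some of the loose searching is counted as transit. The loss can be negligible in one fish and large in another, so an apparent traveller may simply search more broadly. No common correction factor repairs this, and neither convergence nor well-separated means excludes it. Separate fits would still give each fish one search scale, with states that are harder to compare.

**2. What should she do before interpreting the budgets?**

She should compare pooled models with two and three movement states.

- Fix resting intervals and dropouts as separate known states.
- Fit both models with gamma step lengths and zero-mean wrapped Cauchy turning angles, using about 25 plausible random starts.
- Label the three states focused search, broad search and transit, by increasing step length and directional persistence.
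- Plot the distributions and map both decodings. Heavily overlapping step distributions and winding "transit" suggest that two states are too few.
- Keep the third state if it confines transit to fast, directed swimming, and drop it if it has no coherent pattern. BIC tends to favour extra states and is only a guide.
- Check in the transition matrix whether fish enter and leave focused search through broad search.
- Report each fish's focused, broad and total search, and see whether the travellers still stand out.

**3. How can she relate search to the lake bed, and what can she claim?**

She should fit two logistic mixed models with random intercepts for fish, contrasting search with transit and then focused with broad search. Then P(focused) = P(search) × P(focused | search). Both states remain putative foraging without video or accelerometer confirmation, because broad search could include slow travel or belong to a continuum.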